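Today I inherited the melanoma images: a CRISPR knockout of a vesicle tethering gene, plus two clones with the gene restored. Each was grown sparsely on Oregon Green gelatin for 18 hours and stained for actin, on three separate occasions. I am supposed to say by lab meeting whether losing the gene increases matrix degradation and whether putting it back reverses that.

I could just count under cells, but this knockout might release more protease on vesicles, changing distant digestion far more than local digestion. Lumping everything per cell would shrink that contrast.

So I will draw actin masks and keep two tallies: masked spots over degrading cells, and unmasked spots over cell-free area. I will check rescue for each.

Could distant spots be footprints? I need time-lapse tracks on this very gelatin, since substrate affects speed. A knockout with more distant spots but no extra speed would make secretion worth testing directly.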